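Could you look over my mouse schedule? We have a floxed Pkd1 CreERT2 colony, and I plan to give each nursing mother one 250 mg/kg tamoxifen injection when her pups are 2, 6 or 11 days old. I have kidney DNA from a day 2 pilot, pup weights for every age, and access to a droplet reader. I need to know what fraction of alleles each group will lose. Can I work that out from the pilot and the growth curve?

Pilot all three days at Pkd1 itself. Measured deletion can fall so steeply that weight scaling overshoots tenfold or more. Design for 1% or less on day 11, although the evidence is thin and your line may differ.

1. Collect Cre-positive flox/+ kidneys from several litters per day. Include uninduced and day 2 DNA in every run.
2. Run duplex droplet PCR with amplicons inside and outside the floxed region, using 100 ng per 25 µL. Percent deletion is 200 × (1 − R/R0), where R is inside/outside and R0 is its wild-type value.
3. Establish the noise from undeleted controls. A 1% deletion moves R by only 0.005, so day 11 will probably yield just an upper bound.
4. Confirm every age with a recombined-junction assay calibrated on known mixtures. Excised DNA can persist as circles that the inside amplicon counts as undeleted, so even that upper bound assumes none remain.
5. Merge wells until you have at least 100 junction positives, giving about 10% counting error.

If you need substantial deletion, induce on day 1 or 2.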